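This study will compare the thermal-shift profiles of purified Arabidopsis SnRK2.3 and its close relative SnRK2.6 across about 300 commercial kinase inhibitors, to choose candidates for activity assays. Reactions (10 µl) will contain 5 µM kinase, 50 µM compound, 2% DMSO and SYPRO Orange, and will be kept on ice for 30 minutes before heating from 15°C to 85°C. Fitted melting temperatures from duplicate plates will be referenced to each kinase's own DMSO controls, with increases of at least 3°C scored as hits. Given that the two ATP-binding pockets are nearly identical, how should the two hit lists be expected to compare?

Most commercial kinase inhibitors bind in the ATP pocket, so nearly identical pockets should give similar affinities. The main question is whether similar binding will produce similar shifts. A shift also depends on each protein's unfolding enthalpy and conformational state, so one kinase could respond somewhat less than the other. Referencing each to its own DMSO controls removes the baseline difference, though not this difference in scale. For such close relatives, I would expect it to move borderline compounds across your cutoff, but it would take something like a twofold difference to lose a strong 6°C hit.

Fluorescent or poorly soluble compounds could also distort some curves at 50 µM. These should be a minority, usually recognisable in the raw traces, and are unlikely to change the overall comparison.

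You should expect largely overlapping hit lists, with correlated shifts and mostly the same compounds at the top. Disagreements should cluster near 3°C, so a result of 3.4°C against 2.6°C is no evidence of selectivity. Plot one kinase's shifts against the other's, take the strong shared hits into activity assays, and include any compound that falls well off the trend as a possible selective exception.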